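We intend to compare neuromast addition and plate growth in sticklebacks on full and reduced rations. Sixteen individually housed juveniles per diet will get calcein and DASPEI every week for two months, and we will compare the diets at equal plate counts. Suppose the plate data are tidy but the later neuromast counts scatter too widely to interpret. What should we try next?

Slower development on short rations would be most people's first suspect, but comparing at equal plate counts already allows for it. Notice instead that your late observations all come from much-stained animals. Where a measurement becomes less dependable with repetition, taking more measurements from those same subjects may only add bad data.

Your neuromast label is the candidate. Repeated DASPEI is reported to give unreliable staining in sticklebacks, although weekly calcein works. Missed organs would both lower and scatter the counts, and you might dismiss a real dietary effect. The cause is unknown, so there is no reason to assume that a stronger bath would help.

Try fresh fish, and rear them from the outset. Keep your plate cohort on calcein alone, at 0.2% for 10 minutes weekly. For neuromasts, take four previously unstained fish per diet each week. Give calcein, wait one or two days, then give 0.025% DASPEI for 15 minutes, rinse, image and retire them.

Because results differ between labs, test the explanation too. Keep a few fish on the original schedule throughout and compare them with stage-matched, once-stained siblings. Lower or patchier counts in the restained fish would implicate repetition.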